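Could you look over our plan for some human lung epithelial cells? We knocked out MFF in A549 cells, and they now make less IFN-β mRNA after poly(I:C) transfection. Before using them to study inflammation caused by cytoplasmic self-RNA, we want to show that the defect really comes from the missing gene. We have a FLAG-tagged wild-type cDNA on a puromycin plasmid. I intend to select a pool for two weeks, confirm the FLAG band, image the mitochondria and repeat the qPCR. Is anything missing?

Your qPCR signal arises when RNA sensing makes MAVS cluster on mitochondria, a step supported by unphosphorylated Mff. Phosphorylation by AMPK shifts Mff toward fission instead. Stably expressed wild-type Mff can become excessively phosphorylated, so your pool could have a strong FLAG band and divided mitochondria while IFN-β stays near the knockout level. I would do the rescue transiently and measure phosphorylation.

1. Use full-length Mff with an N-terminal FLAG tag. Locate the AMPK site corresponding to serine 146, since numbering varies among splice isoforms.
2. Lipofect the knockout cells, starting at about 1.25 µg of plasmid per well of a six-well plate. Add no puromycin.
3. Give parental and knockout controls the same amount of empty vector. Leave some wells of each condition unstimulated, because DNA alone can induce interferon.
4. Allow about 24 hours for expression, adjusting this with a pilot blot. Keep the cells well fed to avoid activating AMPK.
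5. Transfect 1 µg/mL low-molecular-weight poly(I:C) and collect RNA at about eight hours. Later, the falling parental response can conceal the defect.
6. Blot matched wells for phosphorylated and total Mff, and compare their ratio with the parental ratio. Treat reference wells for two hours with 2 mM AICAR for high phosphorylation or 20 µM compound C for low. A549 cells lack the AMPK activator LKB1, so include an LKB1-positive line for the AICAR reference.
7. Confirm that IFN-β exceeds the empty-vector knockout and that mitochondrial MAVS staining becomes punctate.

If you need a permanent line, use non-phosphorylatable S146A, with wild-type, phosphomimetic S146D and empty-vector lines beside it. S146A rescues signaling but largely escapes normal metabolic regulation.

The evidence is limited to mouse fibroblasts. To check it in your cells, compare both phosphorylation and IFN-β between transient and selected wild-type cultures.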